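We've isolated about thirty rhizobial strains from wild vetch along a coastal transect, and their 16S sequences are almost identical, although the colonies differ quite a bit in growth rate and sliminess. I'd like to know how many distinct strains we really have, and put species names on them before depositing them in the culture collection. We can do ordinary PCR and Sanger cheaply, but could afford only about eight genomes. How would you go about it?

I'd fingerprint all thirty, sequence a couple of housekeeping genes, and use those results to choose the eight genomes. Vetch symbionts mostly belong to the Rhizobium leguminosarum species complex, where different species can share identical 16S.

First restreak to single colonies twice, since slime readily hides contaminants, and freeze stocks. Run BOX-PCR or ERIC-PCR on about 50 ng of purified DNA, including duplicate extractions to show how much patterns vary by chance. Reproducibly different patterns give you a minimum strain count. Matching isolates are probably clones, but keep any from different sites or with consistently different colonies.

Next, Sanger sequence recA and atpD from each fingerprint type and build a tree with the type strains, adding glnII if resolution is poor. Add nodC for the symbiovar, probably viciae, but analyze it separately because symbiosis plasmids move between species.

Sequence one genome per major clade, spending any remainder on isolates far from named species. Illumina at about 50-fold coverage is enough. Compare with type strains using average nucleotide identity and the free TYGS server. About 96% identity supports a species name in this group. Deposit borderline or unmatched isolates as Rhizobium sp., and mark names based only on housekeeping genes as provisional.

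Before depositing, check that each strain nodulates vetch alongside uninoculated controls, because nodules also house bacteria that cannot form them.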